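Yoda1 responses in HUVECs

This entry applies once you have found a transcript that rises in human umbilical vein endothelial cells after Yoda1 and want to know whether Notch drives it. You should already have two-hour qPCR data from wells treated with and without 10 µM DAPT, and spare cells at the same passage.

1. Treat modest inhibition as unresolved, because DAPT can also remove roughly a third of the calcium signal.
2. Record fura-2 responses with each inhibitor, matching your doses and timing, because that estimate has little replication.
3. Subtract baselines and Yoda1-free controls, integrate through the plateau and compute 1 − (inhibitor area / vehicle area). This shows how much stimulus you lost.
4. Repeat with 5 µM GI254023X, since this ADAM10 inhibitor can block Notch1 cleavage while sparing entry.
5. Credit the pathway only if induction also falls with calcium preserved, since weaker entry then cannot explain it.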